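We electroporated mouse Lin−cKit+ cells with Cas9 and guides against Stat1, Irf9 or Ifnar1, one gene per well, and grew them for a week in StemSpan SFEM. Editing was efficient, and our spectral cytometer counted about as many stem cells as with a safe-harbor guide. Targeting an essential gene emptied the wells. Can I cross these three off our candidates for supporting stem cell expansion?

Most people would next push editing higher with extra guides. Yet even complete knockout could look harmless here. Albumin-containing SFEM encourages differentiation and inflammatory cytokine release, which may substitute for basal interferon signaling. Keep your candidates until you have tested them in low-inflammation polyvinyl alcohol (PVA) medium.

Divide each mouse's edited and control cells between SFEM and albumin-free F-12 containing 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Use two independent guides per gene, and carry the essential-gene control through both media.

On days 3 and 7, obtain absolute Lin−Sca-1+cKit+CD150+CD48− counts, adding EPCR+CD34− gating because Sca-1 responds to interferon. For each mouse and medium, calculate R = knockout count / safe-harbor count. If log(R in PVA) − log(R in SFEM) is reliably negative, SFEM understated the requirement. Assay supernatant cytokines to confirm that the environments differed.

Whether these particular genes are masked is uncertain, which is why you need both arms. Report each result with its medium, and transplant before making claims about function.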